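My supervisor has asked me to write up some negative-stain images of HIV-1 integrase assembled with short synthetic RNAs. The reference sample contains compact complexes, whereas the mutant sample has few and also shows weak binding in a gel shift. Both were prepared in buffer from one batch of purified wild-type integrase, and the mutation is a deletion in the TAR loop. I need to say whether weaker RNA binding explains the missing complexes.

I would need an INI1/SMARCB1 binding test if I were explaining a virion defect with an integrase mutant such as K264A/K266A, because that substitution weakens binding to both INI1 and RNA. Here the mutation is in the RNA. The protein surface is identical in both tubes, and there is no host partner present to lose. I will therefore make the ordinary checks of RNA integrity, folding and concentration. If those pass, I will attribute the poor assembly in this purified system to weaker RNA binding.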